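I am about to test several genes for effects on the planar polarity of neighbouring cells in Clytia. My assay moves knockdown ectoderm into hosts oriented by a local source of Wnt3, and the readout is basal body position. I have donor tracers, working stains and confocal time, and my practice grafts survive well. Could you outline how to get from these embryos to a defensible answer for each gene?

Build the experiment around checking how each graft has healed. Tissue that is alive but incompletely integrated can behave as an aboral pole and redirect host cells over long distances, probably through strain or altered adhesion. If survival is your only criterion, an irrelevant gene could become your best hit.

1. Prepare controls identical except for the candidate knockdown. Make plenty, because a sporadic artefact can miss a small group.
2. Mount embryos with spacers and image cortical actin deeply enough to reconstruct side views. Compression and flat projections conceal bumps.
3. Classify grafts before displaying basal bodies. Flag any protrusion, radial rosette, or smooth edge with host and donor cells elongated around it. Set your height and elongation thresholds from ungrafted epithelium.
4. Draw conclusions about genes only from flush, unflagged grafts. Examine the flagged set separately and give its frequency for every treatment, as a knockdown may itself disturb integration.
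5. Log the distance to the Wnt3 source. Close to it, even core polarity knockdowns can fail to cause reversal, so a negative there does not clear a gene.
6. Subtract the apical centroid's coordinates from the basal body's and compute atan2(Δy, Δx). Normal cells point orally. Tally offsets below 1 µm as unpolarised. With embryos as replicates, compare circular means and spreads for the graft and its oral, lateral and aboral neighbours.
7. Read the whole field, since artefacts and real effects can both reverse aboral cells. Around a false pole, cells on every side turn their aboral ends towards the graft, and polarity is continuous across its edge. Around Strabismus or Flamingo patches, oral and lateral neighbours remain normal.
8. Retest hits by injecting morpholino and tracer into a single blastomere at roughly 16 cells. The effect should persist in flat tissue.

Evidence for these signatures is sparse, and your genes may differ. Take a pole seriously if it surrounds well-integrated grafts and is missing from matched controls.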